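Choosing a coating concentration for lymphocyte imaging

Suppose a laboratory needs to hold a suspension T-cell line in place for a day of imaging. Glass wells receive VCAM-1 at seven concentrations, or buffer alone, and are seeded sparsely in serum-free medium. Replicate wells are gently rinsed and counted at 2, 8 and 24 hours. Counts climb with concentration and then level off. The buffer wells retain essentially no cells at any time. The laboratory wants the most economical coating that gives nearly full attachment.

An ordinary titration answers this question. Divide the number of retained cells by the number seeded, and plot that fraction against coating concentration for each time point. Choose the lowest concentration that lies on the plateau throughout the day, allowing a modest margin for variation between wells. Confirm the choice with a freshly coated plate.

More elaborate surfaces become necessary when cells attach to the glass itself, apparently by way of proteins they deposit. This can flatten a dose response even in brief, sparse cultures without serum. The remedy then is to passivate the glass with polyethylene glycol and tether the ligand at known spacings. Experience with this background is mixed, so each system should be judged by its own ligand-free wells.

Here those wells stay empty for the entire culture period. There is no background attachment to hide the response, and retention can be credited to the coating. Report the result as a coating concentration in µg/mL, since molecules per unit area were not measured, and keep a buffer well in later runs.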